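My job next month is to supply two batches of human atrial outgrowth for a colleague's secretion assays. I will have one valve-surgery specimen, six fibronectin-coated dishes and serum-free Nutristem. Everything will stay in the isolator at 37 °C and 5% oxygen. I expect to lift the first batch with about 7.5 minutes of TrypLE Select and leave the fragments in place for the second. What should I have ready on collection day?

The number I get from a dish reflects cells that both crawled out of the tissue and stayed on the surface. My first batch should be fine on both counts. If I only refeed afterwards, though, this system will give me thin or clumped outgrowth and a very poor second batch.

I would be tempted to call the specimen used up. But cells can go on emerging and then seem to let go and draw back into the explant, so empty plastic would not prove that. The likely explanation is that TrypLE removes fibronectin and my medium puts none back. Good attachment the first time is therefore no reason to leave the surface alone.

I need fibronectin at 10 µg/mL in saline ready for all six dishes. Once the cells are collected, I will put it on for 30 minutes, take it off and add complete Nutristem. That gives a robust second harvest, and I will count it before promising a number of assay wells.

I am adding the half hour to my isolator booking now.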